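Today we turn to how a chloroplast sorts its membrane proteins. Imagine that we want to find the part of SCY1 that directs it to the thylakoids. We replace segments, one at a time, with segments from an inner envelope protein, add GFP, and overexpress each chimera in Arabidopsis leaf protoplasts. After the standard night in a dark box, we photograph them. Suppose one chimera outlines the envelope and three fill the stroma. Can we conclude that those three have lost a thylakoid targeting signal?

The usual reasoning says that a stromal chimera has lost its signal, and the flaw is that intact SCY1-GFP is also stromal under these conditions. It enters the chloroplast in darkness and stops short of the thylakoids. We don't yet know why. So your three chimeras could be perfectly capable of targeting.

The dark images are still useful for scoring envelope retention against release into the stroma. To go further, retest every stromal chimera. Split each transfection into two wells at equal temperature. One stays dark, and one gets 12 hours of growth chamber light, in 1 ml of W5, during the donor plants' day. Run intact SCY1-GFP alongside, with SSU-GFP for stroma and TIC20-mCherry for envelope, and unmix GFP from chlorophyll spectrally.

A chimera that moves onto chlorophyll in light, while SSU-GFP does not, still has what it needs for thylakoid association. A chimera can also stay stromal even in light. Check those for cleaved GFP by immunoblot, fractionate them, and pursue only the intact, soluble ones as targeting defects.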